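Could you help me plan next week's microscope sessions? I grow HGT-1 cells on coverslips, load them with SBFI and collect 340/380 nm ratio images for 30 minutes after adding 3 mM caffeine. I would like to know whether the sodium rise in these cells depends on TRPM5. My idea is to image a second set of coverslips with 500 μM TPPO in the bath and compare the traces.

Make TRPM5 knockdown your main test. Image silenced, mock and non-targeting coverslips with vehicle and caffeine, verifying silencing by qPCR. Compare R(caffeine)/R(vehicle) − 1 between groups across independent transfections, where R is the 340/380 ratio.

Your TPPO dose alone raises this signal about as much as caffeine, so the combination can double a response that knockdown would mostly remove. Switching blockers is no cure, because nicotine lowers resting sodium and 9-phenanthrol overlaps SBFI's spectrum. Evidence on TPPO covers only this line and dose, so check lower doses on TPPO-only coverslips.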